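When does a sample actually stop changing? I have been reading about Golgi-Cox staining, in which brain tissue soaks in metal salts for weeks to reveal its neurons. Unfixed, thawed human brain digests itself in a warm bath, probably before the stain arrives, and so appears to have few neurons.

Then there are SpyCatcher and SpyTag, two protein partners that bond permanently. They can apparently keep joining in storage after being boiled in detergent, possibly because one refolds, which exaggerates the coupling. In both methods the experimenter's clock stops before the chemistry does. That bears on my next job.

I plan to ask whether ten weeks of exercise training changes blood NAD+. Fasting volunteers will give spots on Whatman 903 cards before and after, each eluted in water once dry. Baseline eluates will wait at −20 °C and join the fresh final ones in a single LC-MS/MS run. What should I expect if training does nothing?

I would have said equal values, but only my baselines wait. Like the brain tissue, they probably contain working enzymes, and like the boiled proteins, they have had a treatment, drying, that only seems final. The direction is something I have to look up: NAD+ falls on cards, but can climb about 1.5- to 2.7-fold in frozen water eluates. Useless training could therefore appear to halve it, and a high baseline wouldn't even exclude deficiency.

Cold helps the brain stain, but −20 °C won't protect me. I will elute with labelled internal standard and immediately add two volumes of acetonitrile, giving 67%, at both visits. I will also measure several baseline extracts fresh and again at ten weeks, accepting 85–115% of their starting values.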